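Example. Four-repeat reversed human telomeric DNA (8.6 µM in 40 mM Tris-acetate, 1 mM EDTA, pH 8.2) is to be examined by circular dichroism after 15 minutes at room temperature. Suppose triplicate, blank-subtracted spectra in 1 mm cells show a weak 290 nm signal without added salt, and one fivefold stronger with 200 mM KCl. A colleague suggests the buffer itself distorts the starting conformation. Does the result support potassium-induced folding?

Yes. A reproducible fivefold rise at 290 nm on adding KCl supports potassium-induced folding, and in a sequence with four runs of guanines it is consistent with formation of a G-quadruplex.

Circular dichroism in this region reports how the bases stack. A positive band near 290 nm is characteristic of stacked guanine quartets in antiparallel or hybrid quadruplexes, and potassium stabilises these structures by sitting between adjacent quartets. Short telomeric strands generally fold within seconds to minutes, so 15 minutes is adequate for the band to develop.

For the buffer to overturn this reading, it would have to create the difference between the spectra. Yet both samples contain the same buffer, and its own optical contribution has been subtracted. Tris, acetate and EDTA absorb very little at 290 nm in a 1 mm cell in any case.

Could it nevertheless hold the starting DNA in an unusual state? There is little in it that could. The Tris cation is too bulky to occupy the quadruplex channel. A pH of 8.2 is more than a unit below the pKa for guanine deprotonation, so the bases remain able to pair. EDTA removes trace divalent metals, which the fold does not need. If it was supplied as the disodium salt, it brings about 2 mM sodium, a weaker stabiliser at one hundredth of the added potassium concentration. Any slight folding from that sodium would tend to raise the starting signal, making the potassium effect look smaller.

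The weak spectrum is therefore a reasonable baseline for largely unfolded DNA, and the stronger one indicates that 200 mM KCl shifts the population substantially towards the folded quadruplex.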